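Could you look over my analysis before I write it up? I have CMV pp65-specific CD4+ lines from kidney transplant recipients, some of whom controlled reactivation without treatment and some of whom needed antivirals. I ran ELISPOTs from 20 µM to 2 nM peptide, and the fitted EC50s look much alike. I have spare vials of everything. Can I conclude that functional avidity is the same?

Not yet. Similar EC50s show that the dominant responders are alike, but a high-avidity minority barely shifts that number. Look for it as a small response persisting at very low doses.

Thaw the spares and titrate to 0.01 nM. Commit now to scoring each line by its lowest concentration with at least twice the no-peptide count, before subtraction, and use a Mann–Whitney test. Check that blanks are comparable and that tails remain after normalizing to peak response, since magnitude alone lowers this score. The approach is only lightly tested, so replicate any difference.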